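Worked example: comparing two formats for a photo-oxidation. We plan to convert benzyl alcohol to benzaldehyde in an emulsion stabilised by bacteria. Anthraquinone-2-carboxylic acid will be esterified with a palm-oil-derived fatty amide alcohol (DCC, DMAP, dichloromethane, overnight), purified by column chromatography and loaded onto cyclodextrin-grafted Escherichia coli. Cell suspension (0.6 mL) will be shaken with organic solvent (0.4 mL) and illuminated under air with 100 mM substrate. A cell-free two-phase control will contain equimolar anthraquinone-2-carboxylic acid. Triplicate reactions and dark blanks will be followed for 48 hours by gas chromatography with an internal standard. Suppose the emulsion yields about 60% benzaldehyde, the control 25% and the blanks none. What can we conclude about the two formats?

The dark blanks show that benzaldehyde formation requires light. Both formats start with the same amounts of substrate and anthraquinone, so their yields can be compared directly: about 60 mM product against 25 mM, a ratio of 2.4. A gap of 35 percentage points is far beyond ordinary error for GC with an internal standard.

One might ask whether attaching the fatty chain impairs the photocatalyst. Light absorption and hydrogen abstraction belong to the anthraquinone core, and turning its peripheral acid into an ester leaves that core intact, with an electronically similar substituent. Little change is expected. Any impairment would also lower the emulsion's yield, so it could not have produced the advantage observed.

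The chain's main effect is to hold the catalyst on the cells at the droplet surfaces, where it has extensive contact with the substrate phase. That placement is part of the format being tested.

We conclude that the bacteria-stabilised emulsion is the more effective format under these conditions, giving about 2.4 times as much benzaldehyde in 48 hours.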